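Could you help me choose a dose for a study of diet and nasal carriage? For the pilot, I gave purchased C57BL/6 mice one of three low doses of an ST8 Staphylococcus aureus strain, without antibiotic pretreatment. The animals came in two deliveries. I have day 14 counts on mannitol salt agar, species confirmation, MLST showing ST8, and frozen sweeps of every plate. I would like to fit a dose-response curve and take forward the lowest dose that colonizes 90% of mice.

A curve fitted to these counts could recommend a dose that colonizes no mice at all. Purchased animals can arrive carrying their own S. aureus, including ST8, and these residents may keep your strain out. A failed inoculation then passes every test you ran, because MLST reads only seven conserved genes. The evidence for ST8 residents comes from one facility, and exclusion is inferred, so check your own animals.

1. Streak out the frozen sweeps and sequence the spa repeat region of random colonies alongside your stock. A different type points to another strain. Your pilot has no baseline cultures, so confirm matches by whole-genome comparison or a validated strain-specific marker.

2. Choose the number of colonies deliberately. Typing n misses a strain at frequency f with probability (1 − f)^n. Fourteen per mouse will detect a 20% minority about 95% of the time.

3. Estimate each animal's inoculum burden as total CFU multiplied by the fraction of colonies that match. Look for mismatches clustered by cage or delivery, which suggest prior carriage.

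4. If residents turn up, repeat the pilot, since failure in carriers does not show that a dose would fail in noncarriers. Take nasal and fecal cultures from every delivery before dosing, however clean the last one was. Save any isolates and check that your typing separates them from the stock.

5. Exclude cages containing carriers, or house and analyze them separately. Keep sham-inoculated mice from each delivery in their own cages and confirm that they stay negative, because screening can miss carriage.

6. Fit the curve to the proportion of noncarriers with confirmed inoculum, and keep the same safeguards for the diet study.

Until the typing is done, your pilot shows carriage of ST8 S. aureus of unconfirmed origin, which is not enough to set a dose.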